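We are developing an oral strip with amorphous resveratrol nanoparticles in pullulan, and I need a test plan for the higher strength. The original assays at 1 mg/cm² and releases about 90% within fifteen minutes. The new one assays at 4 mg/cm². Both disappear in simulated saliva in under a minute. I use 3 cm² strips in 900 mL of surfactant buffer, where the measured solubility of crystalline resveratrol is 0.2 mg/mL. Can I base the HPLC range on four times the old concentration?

Yes, proportional scaling is the sensible starting point. A richer film can release less drug when amorphous particles sit for hours inside a swollen gel, where dissolved drug accumulates and is thought to precipitate. Both of your strips vanish within a minute, so the particles disperse into the vessel with no lasting gel to confine them.

Start with the expected concentration, which is payload × area × fraction released ÷ volume. For the new strength, 4 mg/cm² × 3 cm² × 0.9 ÷ 900 mL comes to 12 µg/mL, against 3 µg/mL for the original. Complete release would give about 13.3 µg/mL. That is only one-fifteenth of your measured solubility, so you retain sink conditions.

Calibrate from 0.5 to 20 µg/mL. Run your normal replicates and sample at 2, 5, 10, 15 and 30 minutes, removing undissolved nanoparticles with your validated separation step and protecting the samples from light. Report the results against assayed content.

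Keep the pullulan formulation, and expect close to 11 mg from each new strip.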